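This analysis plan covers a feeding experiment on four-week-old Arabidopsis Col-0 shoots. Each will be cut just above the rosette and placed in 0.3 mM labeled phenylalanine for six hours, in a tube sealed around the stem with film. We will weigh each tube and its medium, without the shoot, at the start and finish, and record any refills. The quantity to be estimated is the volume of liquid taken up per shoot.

This feed leaves free labeled phenylalanine and p-coumarate about twenty to thirty times more concentrated in the basal 2 cm than in the stem above. A study of labeled pools would therefore need to harvest that segment separately. Our outcome, however, is the liquid removed from the tube, and weighing measures that regardless of where the label ends up. The seal makes evaporation from the medium negligible, so an ordinary mass balance applies.

For each shoot, we will calculate:

Uptake volume = (initial mass + mass of refills − final mass) / density of the medium.

We will take the density as 1.00 g/mL and divide the volume by six hours to obtain the mean uptake rate. Any drop clinging to the stem will be returned to the tube, and the film will be left off for both weighings. Tubes that spill or run dry will be excluded and counted.

No segment sampling is required. We will treat each shoot as one replicate and report mean uptake with its standard deviation.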